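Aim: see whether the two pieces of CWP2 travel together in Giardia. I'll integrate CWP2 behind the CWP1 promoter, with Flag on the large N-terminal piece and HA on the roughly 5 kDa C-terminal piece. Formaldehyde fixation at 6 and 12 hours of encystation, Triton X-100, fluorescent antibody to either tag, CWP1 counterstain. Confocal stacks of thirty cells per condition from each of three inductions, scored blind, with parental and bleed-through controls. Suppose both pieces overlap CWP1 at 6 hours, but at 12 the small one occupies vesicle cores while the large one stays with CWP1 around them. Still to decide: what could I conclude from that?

The telling detail is HA staining in the cores. Antibody can evidently get in, so the surrounding Flag and CWP1 signals are hard to dismiss as surface staining of an impenetrable mass. CWP1 also provides a common reference for the two tag stains.

Could the tags themselves decide where the pieces go? HA adds roughly 1 kDa to a 5 kDa fragment, and Flag is acidic. But they are only nine and eight residues long, and neither is a sorting signal or prone to self-assembly. To create this pattern, one would have to drive its fragment into a distinct phase, or hold a much larger fragment out of it, against the interactions of the wall proteins themselves. That is implausible, especially as the Flag piece stays with untagged CWP1, and both tags are already present at 6 hours, when everything overlaps. A tag swap is unlikely to change the reading and isn't needed for it.

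With clean parental and bleed-through controls and agreement across the three inductions, I can conclude that the two pieces share a compartment early and then part company. By 12 hours, the small C-terminal piece is sorted into the vesicle core, while the large N-terminal piece remains with CWP1 in the surrounding material. Since both start in one polypeptide, this also implies cleavage by then, with the early overlap representing either intact CWP2 or pieces that have not yet separated.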